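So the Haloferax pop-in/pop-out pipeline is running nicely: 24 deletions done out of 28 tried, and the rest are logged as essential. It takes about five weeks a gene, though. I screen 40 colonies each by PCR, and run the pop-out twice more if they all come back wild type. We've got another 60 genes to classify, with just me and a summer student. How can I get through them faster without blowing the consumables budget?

I'd run overlapping batches of 12 to 20 genes and let selection do most of the screening. The five weeks is largely waiting for growth, so starting a batch every fortnight could finish the first pass in three to four months.

- Build the constructs together in plate format, with roughly 500 bp flanks, one batch of cut vector and scaled-down assembly reactions. This is a good job for the student.
- If you have a ΔpyrE2 ΔtrpA strain such as H53, replace each gene with trpA. Plate pop-outs on 5-FOA with and without tryptophan. Omitting it selects against wild-type revertants, so you can recover rare, sick deletants. Keep unmarked, in-frame deletions for operons, where polarity could mislead you.
- Screen eight colonies first, using water lysates in 10 µL PCRs. If 30% are deletants, that finds one 94% of the time, and your 24 successes will tell you the real rate. Screen the other 32 only when needed, in pools of four to eight with a deletion junction primer.
- Pop out two independent integrants at the outset and drop the two repeat rounds, which reproduce any construct or locus problem and the same bias against slow growers.
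- Leave plates an extra week and pick the small colonies too, since those are often the mutants.

I'd also relabel your four as undetermined (deletion not recovered). Even 120 wild-type colonies only puts the deletion frequency below about 2.5%, which a viable but slow mutant or recombination favouring one flank could easily manage. If essential genes are rare on your list, most holdouts could be dispensable. Check for verified deletions in the literature, then put those still unresolved into the first trpA batch.

At your current rate, expect eight or nine more holdouts. Spend the savings on them, and count one as essential only when a direct test supports it. Placing the gene under the tryptophan-inducible tnaA promoter in a trpA+ background gives a direct depletion test. If leaky expression leaves that ambiguous, delete the chromosomal copy with a complementing plasmid present and ask whether the plasmid can be lost.

Because Haloferax is polyploid, restreak each final deletion and check it with primers inside the gene. Retained wild-type copies can make an essential gene look dispensable.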